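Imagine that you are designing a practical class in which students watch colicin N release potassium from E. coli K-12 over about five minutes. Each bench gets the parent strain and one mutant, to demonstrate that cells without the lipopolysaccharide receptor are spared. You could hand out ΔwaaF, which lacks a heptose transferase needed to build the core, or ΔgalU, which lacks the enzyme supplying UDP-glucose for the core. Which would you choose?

A cell that has lost a sugar's supply gene does not necessarily behave like a cell that has lost the transferase. On a pathway diagram both seem to give a shortened core. Yet in a brief, low-dose colicin N experiment, ΔgalU pours out potassium almost like wild type, while ΔwaaF shows no response. So choose ΔwaaF. With ΔgalU, your class could go home believing that this part of the core is irrelevant.

Why is ΔwaaF spared? Probably because its core stops before the first glucose, and colicin N does not bind specifically to such a core. The glucose transferase mutant ΔwaaG is silent in this assay too. It is possible that ΔgalU hangs on to some complete core, or that ΔwaaG loses more than glucose, such as phosphates or the porin OmpF.

You might ask whether any transferase mutant would do. It would not, for ΔwaaQ, which lacks a branch heptose, still responds in part. And I prefer ΔwaaF to ΔwaaG because it also resists the toxin in growth tests, where ΔwaaG and ΔgalU are both partly sensitive.

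Now, rehearse before the class. First, prepare the parent, ΔwaaF, ΔgalU and its matching transferase mutant ΔwaaG together. Second, split each suspension, giving one half toxin and the other half buffer. Third, record with the students' equipment, dose and timing. A good starting point is 100 molecules per cell at 37°C, where ΔwaaF should stay quiet for seven minutes.

Fourth, read the pairs. The parent must respond. If a supply mutant and its transferase partner both match their untreated halves, either is usable, and if both respond, neither is. If only ΔgalU responds, set it aside, and run a lipopolysaccharide gel before calling glucose dispensable. Full-core bands favour leakiness, although failing to see them does not exclude it.

When the two ΔwaaF traces lie together, put that strain on every bench.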